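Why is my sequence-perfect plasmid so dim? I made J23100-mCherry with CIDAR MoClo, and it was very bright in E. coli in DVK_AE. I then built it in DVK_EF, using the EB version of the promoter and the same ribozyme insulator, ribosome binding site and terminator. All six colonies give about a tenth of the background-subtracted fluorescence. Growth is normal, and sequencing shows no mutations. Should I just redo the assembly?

The EB version of your promoter is the giveaway. It puts scar E, instead of A, just upstream of the -35 box, where RNA polymerase also makes contact. Those four bases can cost J23100 more than tenfold, so reassembly will give the same result. Your ribozyme acts on the RNA and cannot restore transcription.

The quickest fix is to keep this unit behind A. If you need E, don't order a single supposedly neutral spacer, since such designs give unpredictable expression. Screen instead:

1. Take the dim plasmid as your template, assuming E is the worst junction you will use.
2. Insert 36 random bases between scar and promoter by inverse PCR, with two 5'-phosphorylated primers carrying 18 degenerate bases each. Treat with DpnI and blunt-ligate.
3. Run about two 96-well plates of clones through a flow cytometer alongside your AE strain.
4. Retest and sequence those matching its geometric mean.

Keep the winning spacer attached to its promoter, and confirm the level behind another junction and in your final construct.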